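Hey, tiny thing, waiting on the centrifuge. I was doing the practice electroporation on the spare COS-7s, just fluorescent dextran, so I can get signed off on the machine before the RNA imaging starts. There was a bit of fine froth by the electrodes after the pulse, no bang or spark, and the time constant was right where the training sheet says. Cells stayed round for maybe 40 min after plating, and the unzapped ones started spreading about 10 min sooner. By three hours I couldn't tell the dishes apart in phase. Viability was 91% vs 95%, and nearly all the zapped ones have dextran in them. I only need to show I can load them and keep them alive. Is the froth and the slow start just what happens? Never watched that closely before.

Yes, both are normal. The froth is gas from electrolysis at the electrodes, and with no spark and the right time constant, there's no sign of arcing. Cells also take a little while to recover from a pulse, so spreading ten minutes late is nothing to worry about.

With 91% viability against 95%, nearly all the cells loaded, and matching dishes by three hours, you've shown what you need. Save a phase and fluorescence image, note the settings, cell number, buffer and volume for the RNA work, and go get signed off.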